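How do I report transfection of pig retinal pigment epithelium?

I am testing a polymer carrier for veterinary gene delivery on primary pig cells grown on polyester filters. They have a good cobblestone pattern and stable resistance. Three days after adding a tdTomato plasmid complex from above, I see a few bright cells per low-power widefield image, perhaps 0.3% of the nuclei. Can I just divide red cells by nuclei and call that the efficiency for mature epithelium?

Best answer: First find out how high those red cells sit. Primary cultures can carry unpolarized cells on top of the sheet, where they meet the dose first and may take it up more readily. Resistance stays high because the layer underneath is sealed, and widefield images merge the two. If 2% of your cells lay on top and 15% of those turned red, you would get 0.3% with no delivery to the epithelium.

1. Fix the cells on the filter. Label nuclei, ZO-1 and cell outlines, and use a spacer so that the coverslip does not squash them.
2. Pick fields in advance. Acquire confocal slices no more than 1 µm apart, from the filter to beyond the topmost cell.
3. Turn off the red channel and map the monolayer. Compare heights with nearby cells, since filters ripple.
4. Examine every red cell in XZ and YZ, which is the step that matters most. An integrated cell has its nucleus among its neighbors' and shares their ZO-1 belt. An overlying cell sits above the belt with monolayer beneath it. Log unclear cells and those at edges or gaps separately.
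5. Report integrated positives as a percentage of all integrated cells. Give the overlying and all-cell figures too, and show how including unclear cells changes the answer.
6. Collect about 100 integrated positives for ±20% relative precision. If there are none among N cells, quote 300/N percent as the approximate 95% upper limit.

Don't dismiss red cells on top straight away, because epithelia can push cells out. Compare overlying numbers on untreated filters, fix some cultures sooner and inspect apical rinses. Also dose an unpolarized culture to confirm that the carrier works.

Evidence for this artifact is qualitative and comes from virus work in tonsil cultures. Your polymer may really enter apically, and these checks will help you tell.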